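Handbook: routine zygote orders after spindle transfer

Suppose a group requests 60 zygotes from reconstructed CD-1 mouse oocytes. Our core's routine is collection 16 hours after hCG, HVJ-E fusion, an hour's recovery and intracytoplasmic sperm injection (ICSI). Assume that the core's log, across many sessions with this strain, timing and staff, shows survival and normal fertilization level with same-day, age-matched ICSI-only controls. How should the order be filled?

Letting mouse oocytes recover from transfer before ICSI lowers fertilization in some labs, where injecting first is the remedy. Each lab's own controls decide the matter, and the log here shows no shortfall to recover. Follow the routine.

1. Collect at 16 hours and culture for 30–60 minutes, keeping to the conditions that the log covers.
2. Give 2.5 µM cytochalasin B for 5–10 minutes to make the oocytes pliable.
3. Laser the zonae for access, and withdraw recipient and donor spindles with a pipette of 15 µm inner diameter.
4. Dip half of each donor karyoplast in HVJ-E for 40–60 seconds. Hold it against the recipient membrane, beneath the zona, for 3–5 minutes to promote fusion.
5. Wash fused oocytes well in mHTF to clear the cytochalasin, rest them for the usual hour, and perform ICSI.
6. Culture in KSOM and select survivors with two pronuclei and a second polar body, the signs of normal fertilization. Continue until you have 60 to deliver.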